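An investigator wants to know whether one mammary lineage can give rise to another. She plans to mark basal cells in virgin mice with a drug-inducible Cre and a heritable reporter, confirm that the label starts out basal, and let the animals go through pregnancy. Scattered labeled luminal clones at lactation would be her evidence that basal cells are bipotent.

Observed clones comprise those marked by the drug and those marked without it. The second class cannot be assumed absent: K14-rtTA/TetO-Cre labels only basal cells in induced virgins, yet gives luminal clones in lactating mice never induced. Other drivers need their own measurement.

Withholding the drug isolates that class. It follows that she must compare luminal clones per amount of epithelium with several drug-free mice of equal genotype, parity and stage. If rates match, leak is the presumptive explanation. She should add those mice and claim bipotency only for a clear excess that independent tracing supports.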